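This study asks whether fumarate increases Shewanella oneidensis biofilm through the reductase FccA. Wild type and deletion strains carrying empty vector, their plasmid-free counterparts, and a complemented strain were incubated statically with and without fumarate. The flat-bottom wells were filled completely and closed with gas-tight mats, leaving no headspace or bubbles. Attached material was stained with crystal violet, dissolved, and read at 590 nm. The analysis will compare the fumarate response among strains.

The standard analysis uses whole-well absorbance, which can hide a change on the bottom when a heavy air–liquid ring, sometimes enlarged by an empty vector, supplies most of the stain. Such wells need each region assessed before extraction. These cultures were sealed without headspace, so they had no interface at which that ring could form. We will therefore analyse the totals as usual. We will subtract blanks, calculate the ratio with and without fumarate for each biological replicate, and compare log ratios among strains, using the plasmid-free pair to test the gene's role.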